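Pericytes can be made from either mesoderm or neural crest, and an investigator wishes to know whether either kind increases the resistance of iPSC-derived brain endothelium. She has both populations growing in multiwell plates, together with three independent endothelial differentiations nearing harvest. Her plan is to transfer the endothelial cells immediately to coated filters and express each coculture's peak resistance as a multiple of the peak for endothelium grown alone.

Both ratios share a denominator that is sensitive to handling. Endothelium replated without ROCK inhibitor may reach only half its attainable resistance while showing normal junctions. A pericyte that simply reverses this setback then earns a twofold score without improving on a well-plated barrier.

Protect the denominator by **seeding every group in 10 µM Y-27632, including cells harvested that day**. Withdraw the compound from the upper and lower chambers at 24 hours. Next, transfer the filters to wells containing either pericyte type or no cells, all in endothelial medium. Begin with a pericyte-to-endothelial ratio near 1:5, and keep pericytes off the endothelial growth surface.

Follow two filters per condition per differentiation daily for a week. Convert readings to Ω·cm² as (sample ohms − blank ohms) × area in cm². Present absolute peaks beside time courses scaled to each differentiation's monoculture peak.

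Evidence for rescue is limited and concerns mesoderm-derived pericytes, so each type needs its own test. Add parallel groups seeded without inhibitor. An advantage that vanishes once the control is properly plated points to rescue, whereas one that persists supports further tightening.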